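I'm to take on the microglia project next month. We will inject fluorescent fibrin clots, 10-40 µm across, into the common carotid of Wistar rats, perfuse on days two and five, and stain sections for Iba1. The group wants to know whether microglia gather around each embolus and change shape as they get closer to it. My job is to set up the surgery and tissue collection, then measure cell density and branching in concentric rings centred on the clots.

Every ring needs a visible clot at its centre, and I may have none. Clots like these can be undetectable in both vessels and parenchyma a day after a successful injection into Wistar rats. I couldn't tell a formerly blocked vessel from an untouched one, and an empty section wouldn't show that microglia had removed anything. So I need to settle the timing before booking the main cohort.

1. I'll prepare 10,000 labelled clots per rat and add polystyrene beads of another colour to verify delivery. Large bead doses open the blood-brain barrier, which matters for microglia, and no sparing dose is established. I'll use as few as I can reliably find and include bead-only controls.

2. I'll temporarily ligate the external carotid and occipital arteries, inject the common carotid through a 29 G needle, stop the bleeding and remove the ligatures.

3. I'll collect a few rats at 1 hour and a few at 24 hours. Each gets intravenous fluorescent tomato lectin at 1 mg/kg five minutes before perfusion fixation, and I'll stain for laminin and Iba1.

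4. I'll count beads first and exclude animals with far fewer than expected, budgeting for about one failed injection in five. Missing beads mean that I need to fix the injection.

5. If beads are present without clots at one hour, I'll check the label and sample sooner. If clots disappear between the two times, I'll stain for fibrin to look for label loss and keep sampling early. If they persist, I'll extend the series towards days two and five.

For a series lasting days, I can use 15-25 µm beads, which stay visible for a week, and report the findings as responses to beads. Unless the pilot shows that our clots last longer, I'll draw my fibrin rings in brains fixed within about an hour.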